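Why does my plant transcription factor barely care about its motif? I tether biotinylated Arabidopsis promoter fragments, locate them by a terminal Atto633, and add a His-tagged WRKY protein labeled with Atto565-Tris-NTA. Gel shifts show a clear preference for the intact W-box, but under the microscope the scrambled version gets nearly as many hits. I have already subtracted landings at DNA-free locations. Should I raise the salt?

First test whether your label is binding the Atto633. That pair has been reported to interact, though only qualitatively and on one surface. DNA-free locations have no mapping dye, so your subtraction cannot catch it.

With true bound fraction p and independent artifact fraction a, you observe p + (1 − p)a. Your weakest binder is inflated most. Bleaching is no guarantee, because the dark product stays on the DNA. Cut the dye off instead:

1. Remake both fragments with a unique restriction site about six bases from the dye primer's 5′ end, well clear of the protein's footprint.
2. Map both in one field by sequential loading, with fiducial beads and minimal bleaching.
3. Digest on the stage in the dark, using conditions piloted against a no-enzyme lane.
4. Wash thoroughly, reimage, correct drift and reject surviving spots.
5. Start the movie, add protein and score at the stored coordinates.

Compare cut and uncut scrambled DNA, using both labeled protein and Tris-NTA dye alone. If they behave alike, skip digestion and try the salt. Weak discrimination can also be real.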